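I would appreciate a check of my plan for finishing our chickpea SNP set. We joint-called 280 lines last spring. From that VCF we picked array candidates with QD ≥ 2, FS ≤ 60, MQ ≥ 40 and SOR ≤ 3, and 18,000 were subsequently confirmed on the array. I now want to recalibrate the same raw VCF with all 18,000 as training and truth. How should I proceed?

Go ahead with all 18,000. Confirmed markers cause trouble when some are badly called in the dataset being recalibrated, as can happen with a list developed elsewhere. The model then learns poor annotation profiles, and the tranche threshold sinks to accommodate them. Your markers were selected from this very VCF for passing the standard quality limits, so screening them again would remove nothing.

Run VariantRecalibrator in SNP mode on the raw file, with your list flagged for both roles. A prior of 13 expresses roughly 95% confidence. Reasonable starting annotations are QD, MQ, FS, SOR, DP, ReadPosRankSum, MQRankSum and InbreedingCoeff. Confirm that the model converges, then apply it at 99.9% sensitivity.

Afterward, do your normal quality control. If you have deeply sequenced lines, see whether the passing SNPs reproduce the population structure and linkage disequilibrium decay of their most reliable calls, and choose a stricter tranche if they look noisy. The resource itself needs no further preparation for this run.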